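Cell biologists naturally expect some edited clones to be complete knockouts. Immortalized macrophages targeted for the kinase WNK1 tend to yield none, probably because cells without it die during cloning. Expanding cells before inducing deletion avoids the problem. The wider point is that a population raised under a handicap comes to consist of those spared it.

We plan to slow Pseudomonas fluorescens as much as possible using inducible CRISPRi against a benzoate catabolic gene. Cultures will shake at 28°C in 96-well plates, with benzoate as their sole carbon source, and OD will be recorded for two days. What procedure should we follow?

This alteration also hinders its bearers' multiplication, giving partial escapees an opening.

- Losing WNK1 matches strong repression.
- Retaining a working copy matches weak repression, although no genetic difference is needed.
- Cloning matches outgrowth from the inoculum.
- Missing knockouts match a deceptively mild slowdown.

Earlier induction therefore need not be stronger. With pcaIJ in Pseudomonas putida on p-coumarate, waiting until early exponential phase can almost halve the minimum growth rate, though selection is only a suggested reason. For our organism, the benefit needs testing.

Give identical doses at inoculation or when ln(OD) first climbs steadily. Don't expand the culture fully, because clearing existing enzyme needs about three further doublings, and sometimes over six. Choose the schedule with the lower sliding-window minimum, relative to induced non-targeting cells at similar density.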